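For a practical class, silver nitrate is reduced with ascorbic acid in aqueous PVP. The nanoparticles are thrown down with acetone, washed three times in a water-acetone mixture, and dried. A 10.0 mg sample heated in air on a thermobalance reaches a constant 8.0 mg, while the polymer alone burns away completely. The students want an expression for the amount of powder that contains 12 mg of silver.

Start from the mass balance. Water and organic matter leave on heating, so the residue fraction is R = w + b, where w is silver and b is other surviving solid. Hence w cannot exceed R.

The term b matters when sodium borohydride is the reductant, since acetone can precipitate heat-stable sodium borate despite repeated washing. Here the reductant is ascorbic acid, which contains neither boron nor sodium and burns off.

Thus b is effectively zero, and w = R = 0.80. The required powder mass is 12/R, or 15 mg.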